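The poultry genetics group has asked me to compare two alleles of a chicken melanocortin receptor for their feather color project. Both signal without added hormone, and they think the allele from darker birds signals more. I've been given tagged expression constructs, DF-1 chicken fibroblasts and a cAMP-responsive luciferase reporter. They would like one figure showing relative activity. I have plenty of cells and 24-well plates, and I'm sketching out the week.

A reporter response has an upper limit, and two active receptors that both reach it will look the same. With overexpression, a routine 24-hour incubation could give the weaker allele time to close even a threefold gap. I'm tempted to allow a full day for trafficking, cAMP signaling and luciferase synthesis, but a long chain of events doesn't prove that I need a long wait.

My most important decision is therefore when to lyse. The first plate gets 100 ng of receptor plasmid and 100 ng of reporter per well, and I'll stop it about 9 hours after adding the transfection mixture.

Since cells are plentiful, a second plate will go for 24 hours with about 6, 12, 25, 50 and 100 ng of receptor plasmid, extending upward if there is no plateau yet. Reporter stays fixed, and empty vector makes up the DNA balance. I want the whole series because a single reduced dose might still be too much.

Each plate needs its own empty-vector wells. I'll divide each allele's luminescence by that plate's control to get induction, then divide dark-allele induction by light-allele induction, one condition at a time. Averaging across conditions would dilute a real difference with saturated values.

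For the figure, I need a condition where both alleles stand well clear of control and still have room to rise with dose or time. Barely detectable signals will send me a little later. Flat, overlapping curves will send me earlier or lower. I'll also blot for the tag in sister wells at the chosen dose and hour to see whether the receptors are equally abundant.

I'll believe the dark allele is more potent if it leads early and at low input, then loses its lead at high input. The basis for 9 hours is slim and comes from a different cell type, so these fibroblasts must establish their own window. The legend will state the time and dose behind every ratio.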